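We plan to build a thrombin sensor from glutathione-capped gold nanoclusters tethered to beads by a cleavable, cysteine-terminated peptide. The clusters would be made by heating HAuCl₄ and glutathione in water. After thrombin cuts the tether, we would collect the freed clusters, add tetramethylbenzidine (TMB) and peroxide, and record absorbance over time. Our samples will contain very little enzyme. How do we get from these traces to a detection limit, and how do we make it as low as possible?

Start from how a trace arises. At low thrombin concentration T and a fixed digestion time, the concentration of freed clusters is approximately qT, where q describes release. Each cluster catalyses colour formation, so the initial slope is

s = b + kqT,

where b is the blank slope and k is the activity per unit of cluster. If replicate blanks have standard deviation σ, detection requires s − b to exceed 3σ. Therefore

detection limit = 3σ/(kq).

It is tempting to treat k as fixed, but it depends heavily on the synthesis. HAuCl₄ and glutathione alone give a pH of about 2. Clusters grown at pH 10 oxidise TMB roughly 30 times faster, for reasons not yet established. Mass and ligand content are similar, so neither warns you of a small k. The procedure follows from this.

1. Raise k by growing at pH 10. Combine 100 µL of 20 mM HAuCl₄, 736 µL of water, 150 µL of 20 mM glutathione and 14 µL of 1 M NaOH. Heat for 24 hours at 70 °C and 500 rpm.
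2. Add 25 µL of 20 mM peptide to the crude millilitre and heat for 12 more hours.
3. Exchange three times into Dulbecco's phosphate-buffered saline (10 kDa filters, 5,000 × g, 15 minutes), filter at 0.22 µm and load the beads.
4. Develop the released clusters at pH 3 with TMB and 1 M H₂O₂, reading at 652 nm. A neutral readout lowers k.
5. Fit slope against thrombin standards to obtain kq, and measure σ from enzyme-free blanks.

Do not simply divide the limit by 30. A finished thrombin sensor can gain nearer sixfold in signal, the attachment route may contribute to that, and σ may change too. Build the sensor from clusters grown at pH 10, and report the limit from its own calibration.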